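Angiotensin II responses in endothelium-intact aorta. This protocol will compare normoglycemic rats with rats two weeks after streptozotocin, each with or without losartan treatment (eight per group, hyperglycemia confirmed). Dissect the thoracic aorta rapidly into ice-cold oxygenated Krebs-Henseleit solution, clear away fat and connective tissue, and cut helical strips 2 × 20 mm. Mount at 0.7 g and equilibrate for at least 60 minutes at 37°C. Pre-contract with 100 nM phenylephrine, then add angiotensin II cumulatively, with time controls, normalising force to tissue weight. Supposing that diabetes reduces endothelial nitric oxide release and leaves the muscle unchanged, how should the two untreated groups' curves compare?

The untreated diabetic curve should lie above the normoglycemic curve, with more force per milligram of tissue, a higher maximum and possibly a modest leftward shift. The size of the gap will depend on how much nitric oxide release has been lost.

Angiotensin II contracts aortic smooth muscle through AT1 receptors, while basal and stimulated nitric oxide from the endothelium opposes that contraction through cyclic GMP. With the muscle unchanged, both groups have the same capacity to contract, but the diabetic strips have less restraint. Their phenylephrine pre-contraction may also be larger, so measure the angiotensin II response as the increment above that plateau, corrected for drift in the time controls. The submaximal phenylephrine concentration should leave room for further contraction.

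The prediction requires that the endothelium survive preparation, and helical cutting does injure cells along the edges. However, a strip 2 mm wide keeps most of its luminal surface if that surface is not rubbed, and both groups undergo the same handling. Shared partial damage would narrow the gap somewhat without changing its direction. Erasing the gap would take extensive denudation, and reversing it would take consistently worse damage in the normoglycemic strips, which nothing in this procedure favours. Any greater fragility of diabetic endothelium would push in the predicted direction. Handle the strips by their ends and confirm acetylcholine relaxation as usual for an intact preparation, allowing for a weaker response in diabetic tissue.

Plot the added force per tissue weight against log angiotensin II concentration, and compare maxima and EC50 values with the rat as the experimental unit. Keep the force in these units, because scaling each curve to its own maximum would hide the main expected difference, which is the stronger contraction of the diabetic aorta.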